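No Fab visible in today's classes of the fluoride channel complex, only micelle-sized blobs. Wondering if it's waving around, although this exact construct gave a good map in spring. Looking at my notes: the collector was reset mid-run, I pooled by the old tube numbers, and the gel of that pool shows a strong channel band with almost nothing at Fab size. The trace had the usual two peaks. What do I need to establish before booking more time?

First establish whether that pool contains any complex. My bet is that you froze mostly bare channel, since a waving Fab would still show on the gel.

1. Check what you pooled, as the reset is the leading suspect. Match tubes to elution volumes using the run log, then run the column input, pool and surviving fractions on a nonreducing gel, with Fab alone as a control (about 50 kDa). If channel and Fab appear together in other tubes, repool those.

2. Check whether the complex formed. Bare channel and free Fab also give two peaks, so overlay the spring trace. A later first peak and larger second peak suggest failed binding. In that case, check the Fab's identity and concentration, then try another batch.

3. Test whether the pool can be rescued. Add a 1.5 to 2-fold molar excess of trusted Fab per site, leave it on ice for 30 minutes, and run analytical SEC beside channel alone. A shift means you can repurify and freeze. If there is none, make fresh channel in the spring buffer.

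Book once both proteins coelute, with band ratios resembling spring's, and a short screen shows Fab in the classes. Keep a gel sample of exactly what goes on the grids, and save every fraction until you have seen that gel.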